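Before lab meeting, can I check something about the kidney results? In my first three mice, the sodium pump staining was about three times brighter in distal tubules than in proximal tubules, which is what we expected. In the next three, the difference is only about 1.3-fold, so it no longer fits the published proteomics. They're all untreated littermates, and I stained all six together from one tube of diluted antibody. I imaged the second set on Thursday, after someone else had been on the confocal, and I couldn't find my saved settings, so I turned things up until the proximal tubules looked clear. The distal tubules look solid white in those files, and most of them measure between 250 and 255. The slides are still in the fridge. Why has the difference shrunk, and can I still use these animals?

The difference has almost certainly shrunk because Thursday's images are saturated. An 8-bit image cannot record anything above 255, so when you turned things up, the proximal tubules got brighter while the distal tubules hit the ceiling. The 1.3-fold figure is therefore an underestimate. Those files can't be rescued, but the animals are fine, and you just need to reimage the slides.

Open an original file from the first session and read the laser power, gain, offset, pinhole and scan speed from its metadata. Most confocal software can reload these with a reuse or apply settings button. Then turn on the range indicator and check the brightest distal tubules across all six slides. Lower the gain or laser until they peak at about three quarters of full scale, keeping the background just above zero. Use 12 or 16 bits if available, though that won't itself prevent saturation. If the proximal tubules look dim, adjust only the display contrast.

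Image all six mice in one sitting with identical settings, ideally in the next few days. Choose fresh fields, since the earlier ones may have bleached. Subtract background before calculating each mouse's ratio, preferably using the same tubule types on a no-primary section, because proximal tubules are quite autofluorescent. If the slides have faded, stain spare sections from all six together.

For lab meeting, show the first three mice and say that the other three are being reimaged because the detector saturated.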